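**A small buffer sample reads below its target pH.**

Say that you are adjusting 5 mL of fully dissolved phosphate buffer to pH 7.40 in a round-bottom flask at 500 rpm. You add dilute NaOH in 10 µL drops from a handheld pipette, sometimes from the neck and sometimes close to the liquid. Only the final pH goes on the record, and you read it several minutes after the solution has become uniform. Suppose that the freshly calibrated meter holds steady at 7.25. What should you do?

Add more base in the usual way.

The position of a pipette matters when the result depends on how quickly a drop disperses, as when timing mixing or precipitating particles. In a small round-bottom flask of aqueous ethanol at 400–800 rpm, for example, a 3.5 cm fall gives about five- to eightfold faster mixing than addition at the surface. Here, however, everything stays dissolved and the reading is taken minutes after mixing has finished. Equilibrium pH depends on the composition and temperature of the solution, and it is the same however quickly the drops spread. A steady 7.25 means that the buffer needs more NaOH.

1. Leave the stirrer at 500 rpm. Keep the electrode's bulb and junction immersed and clear of the bar, with the sample at the temperature at which it will be used.
2. Add another 10 µL of the dilute NaOH. Hold the pipette wherever is comfortable for getting the whole drop into the liquid.
3. Let the solution become uniform and the display settle, as before, and note the new value.
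4. Use the change from that drop to estimate how much more is needed. Phosphate buffers less strongly as the pH climbs above its pKa, so later drops can move the reading a little further.
5. Continue one addition at a time. When a full drop would carry you past 7.40, switch to a smaller volume or a more dilute base.
6. Stop when the settled reading is within the tolerance in your protocol. Record the pH, the temperature and the total base added.
7. Remove and rinse the electrode, and return it to its storage solution.

Accept that settled reading as the pH of the buffer, then stopper the flask, label it and use the buffer as planned.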